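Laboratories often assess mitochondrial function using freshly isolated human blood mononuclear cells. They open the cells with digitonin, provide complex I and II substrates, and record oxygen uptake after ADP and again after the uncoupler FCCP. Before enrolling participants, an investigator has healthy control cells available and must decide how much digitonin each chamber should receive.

**Why not simply increase digitonin until respiration is greatest?**
With succinate, rotenone and ADP, these cells respond biphasically and reach their maximum at an excessive dose. Carried into the complete protocol, that dose makes the uncoupled rate, E, smaller than the ADP-stimulated rate, P. In healthy cells they should roughly coincide.

**How are candidate doses tested?**
Assign each its own chamber, spanning about 2 to 6 µg per million cells at 5 million cells/mL or more. Match the planned sample age, staying within 24 hours. Incubate with digitonin, pyruvate and malate for 15 minutes, obtain P with ADP, glutamate and succinate, and obtain E by cautious FCCP titration without oligomycin. Remove the rotenone- and antimycin-resistant rate from both.

**How are the results judged?**
Keep the dose at which two high rates converge. P lagging behind E suggests incomplete permeabilization, E lagging behind P suggests overdose, and a fall in both signals greater overdose. The criterion rests on one laboratory's experience, so verify it in your own controls, and never force patient samples to meet it.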